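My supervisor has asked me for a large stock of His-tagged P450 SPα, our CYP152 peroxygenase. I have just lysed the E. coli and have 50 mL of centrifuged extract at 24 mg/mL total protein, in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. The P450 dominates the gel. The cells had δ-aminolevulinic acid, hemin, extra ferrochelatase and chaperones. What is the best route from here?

Weigh out 24 mg of hemin and give the extract 16 hours with it before it touches the resin. The dose is 0.02 × 24 mg/mL × 50 mL, based on all the protein present. Cells grown like yours can still leave roughly half the P450 as apoprotein, which nickel resin captures along with the working enzyme. The wait should bring you about 50% more holoenzyme, even after overnight losses.

First bring the extract to 0.1% (v/v) polyethylenimine and pellet the nucleic acids. Remeasure protein and adjust the dose if needed. Sensible handling is to drip in hemin freshly dissolved in a little dilute NaOH, check the pH, and rock the foil-wrapped tube in the cold room.

Tomorrow, centrifuge and apply the supernatant to Ni-NTA. Use 50 mM imidazole to wash and 250 mM to elute, then desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5.

Loading tends to stop near 75%, so skip any second treatment. The recipe has had little testing across enzymes, so keep 5 mL untreated to compare occupancy and activity after purification.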